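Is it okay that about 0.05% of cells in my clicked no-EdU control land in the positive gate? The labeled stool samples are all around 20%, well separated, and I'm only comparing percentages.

Yes, that's fine. A background of 0.05% is 400 times lower than your 20% signal, and a few stray events are normal in stool preps. Subtracting it would give 19.95%, a change far smaller than the usual variation between replicates, so I wouldn't bother or tighten the gate.

Keep the same gate and settings across the samples you're comparing, include a clicked no-EdU control in each batch, and report its value with your results. It would only deserve another look if it climbed noticeably or you began measuring samples below about 1% positive.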